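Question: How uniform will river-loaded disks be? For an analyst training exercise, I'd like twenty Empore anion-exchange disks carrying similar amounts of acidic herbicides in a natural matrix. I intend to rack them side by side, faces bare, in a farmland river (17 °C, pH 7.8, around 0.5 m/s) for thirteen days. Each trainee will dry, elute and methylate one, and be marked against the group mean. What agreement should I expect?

Best answer: You are treating objects that have had a long, unprotected exposure as interchangeable test pieces. Identical treatment gives matching specimens only while the specimens remain sound. Once they begin to fail, there is no assurance that they fail equally, and each later manipulation can add variation.

Your thirteen days run well past the point, at about seven, when bare disks of this kind start losing structural integrity in such a river. Why they do so is unresolved. I can't give you a percentage, but expect heavy humic staining, wide scatter, and some disks that are difficult to get through the procedure at all. You would be marking trainees down for damage done before they touched anything.

Leave bare disks to brief screening jobs of one to four days. For your exercise, soak 0.2 µm polyethersulfone membranes overnight in methanol, rinse them, and fit one over each conditioned disk. Covered disks can last sixteen days, and field replicates generally agree within roughly a tenth, before differences between analysts are added. Loading will be slower, and doubling the stay won't necessarily double it, because some compounds reach half of equilibrium in six days even with the cover. Deploy several extras, note every disk's condition at retrieval, and have one experienced analyst run the extras to establish the loading and spread before you set a pass mark.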